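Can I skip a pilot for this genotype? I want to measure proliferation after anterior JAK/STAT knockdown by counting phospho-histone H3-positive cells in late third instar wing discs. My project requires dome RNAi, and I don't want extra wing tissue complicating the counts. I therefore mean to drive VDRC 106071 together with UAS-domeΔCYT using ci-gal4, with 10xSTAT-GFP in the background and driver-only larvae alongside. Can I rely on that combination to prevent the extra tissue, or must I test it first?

Yes, you can rely on it for that. Coexpressing truncated Dome prevents the ectopic wing caused by anterior dome RNAi, and your hairpin is suitable. It targets the intracellular region that the transgene lacks, so it leaves the transgene alone.

The hairpin by itself would cause trouble because JAK/STAT normally limits expression of Unpaired. Knockdown raises that ligand, posterior signalling goes above normal, and cells there change fate. An anterior-to-posterior mitotic ratio would then compare two altered tissues.

Run the main experiment like this:

1. Raise the experimental and driver-only crosses in parallel, at the same temperature and density, and collect larvae at the same stage.
2. Stain both for phospho-histone H3, Nubbin, DNA and a compartment marker. Image these and 10xSTAT-GFP at identical settings, using parallel sets of discs if you run out of channels.
3. Calculate the mitotic index as positive nuclei divided by total nuclei in each region. Score pouch, hinge and notum separately. Anterior truncated Dome leaves compartment size about normal but shrinks the hinge, so a whole-compartment count could reflect a different mix of regions.
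4. Divide each anterior index by the mean for the matching anterior region in driver-only discs. Do the same for the posterior. This matters most, since preventing ectopic wing doesn't establish that posterior signalling is entirely normal.
5. Normalize the reporter in the same way. The anterior value gives the degree of inhibition to quote beside your counts.
6. Read the posterior from those same images. If it is brighter than control posterior or has ectopic Nubbin, reject it as a baseline. If it matches, you may use it as one for this driver and stage.

Set up the full experiment now, and report each compartment's proliferation relative to the driver-only discs.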